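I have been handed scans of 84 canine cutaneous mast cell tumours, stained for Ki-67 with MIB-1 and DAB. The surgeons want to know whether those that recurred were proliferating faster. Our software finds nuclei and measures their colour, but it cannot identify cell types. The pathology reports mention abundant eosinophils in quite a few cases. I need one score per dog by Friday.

What will those eosinophils do? They don't divide, so my instinct says dilution. But granulocytes often pick up faint, nonspecific DAB. If they pass as positive more often than the slowly cycling mast cells do, inflamed tumours will score too high. Expressing all brown nuclei per mm² would keep every false positive.

So I need to sort by darkness. I'll outline each tumour without ulcers, adnexa, large vessels or lymphoid aggregates, then read mean DAB at each nuclear centre. With 0 darkest and 255 palest, I'll start with strong below 70, moderate 70–120 and weak 120–170. Most of my effort belongs in tuning those limits on inflamed slides, until recognisable granulocytes miss the strong class and clearly labelled tumour nuclei stay in.

Each dog's score will be strong nuclei divided by tumour area in mm². That misses paler cycling cells, so I'll save all class counts and percent positive too. I'll check against manual counts, flag cases with inflammatory cells above 10% of tumour cells, and rerun the recurrence comparison without them. Without KIT/Ki-67 double labelling, I can't call the score tumour-specific.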